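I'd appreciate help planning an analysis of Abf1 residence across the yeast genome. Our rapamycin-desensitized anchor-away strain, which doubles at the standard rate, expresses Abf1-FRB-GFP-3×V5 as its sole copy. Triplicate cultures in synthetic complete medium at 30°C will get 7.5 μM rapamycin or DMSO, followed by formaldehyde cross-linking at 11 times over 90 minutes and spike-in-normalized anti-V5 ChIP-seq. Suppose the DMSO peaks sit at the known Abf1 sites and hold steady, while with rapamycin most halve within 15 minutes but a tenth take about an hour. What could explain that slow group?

If the slow group were misread, the likeliest unseen step would be equating loss of ChIP signal with dissociation. Anchor-away removes free Abf1 over minutes and never completely, so the strongest sites can recapture what remains. Neither DMSO nor spike-ins reveal this. The fast majority shows that depletion works, but a site starting at 95% occupancy would still be about half occupied after a twentyfold fall in free protein. Rebinding could therefore contribute appreciably, and would tend to produce an initial shoulder or a raised plateau.

The bulky tag could also impair Abf1 in both arms. However, Abf1 is essential, this sole copy supports normal growth, and it occupies the known sites. A defect large enough to create the slow group, yet invisible by those measures, is unlikely.

The best explanation is that these are the most stably bound sites, probably through better motifs, favourable flanking DNA or neighbouring proteins. Their hour-long half-time is an apparent value that may include rebinding. Comparing motif strength and starting occupancy between groups, fitting a free plateau, and following nuclear GFP loss alongside will help show how much reflects slow release.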